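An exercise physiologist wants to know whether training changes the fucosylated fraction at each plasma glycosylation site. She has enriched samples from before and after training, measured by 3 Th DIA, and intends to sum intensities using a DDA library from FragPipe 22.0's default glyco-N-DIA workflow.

Her fraction is fucosylated signal divided by total signal, and both sums include only exported glycans. Export requires UniMod identifiers, potentially removing nearly half of identifications regardless of added runs or glycans. The fraction can therefore be biased.

She should first map glycoforms by searching DIA directly in Byonic with MS1-derived precursors. DIA-Umpire reveals roughly a quarter as many, and MSFragger assuming DDA reveals scarcely any. Because evidence is sparse, she should compare that map with her library at each site, reporting fractions as covering a subset wherever glycoforms are missing.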